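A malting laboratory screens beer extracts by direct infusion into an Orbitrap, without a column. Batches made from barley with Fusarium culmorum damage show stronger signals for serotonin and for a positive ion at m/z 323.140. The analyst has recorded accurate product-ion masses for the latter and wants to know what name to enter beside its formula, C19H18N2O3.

Amide cleavage yields an acyl ion and a neutral amine whose masses sum to the precursor. Moving an oxygen between them preserves that sum:

323.139 = 147.044 + 176.095 = 131.049 + 192.090.

Therefore, read the acyl ion and subtract. Coumaroylserotonin requires the first pair. The infection-associated beer compound gives the second, meaning cinnamoyl with the extra oxygen on the amine. Neither rising serotonin nor general spectral resemblance settles this. Evidence across malts is limited, so inspect your own fragments. If 131.049 replaces 147.044, enter "putative oxygenated cinnamoyl-serotonin derivative."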